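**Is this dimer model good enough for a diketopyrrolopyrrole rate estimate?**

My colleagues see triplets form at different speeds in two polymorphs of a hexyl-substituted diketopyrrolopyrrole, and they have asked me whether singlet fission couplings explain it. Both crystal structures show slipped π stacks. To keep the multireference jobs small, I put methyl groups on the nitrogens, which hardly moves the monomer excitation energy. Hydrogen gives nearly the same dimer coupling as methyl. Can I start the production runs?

**Best answer**

First find out where the hexyl chains sit. A chain lying over the neighbour's π core can alter the coupling without affecting monomer energies. Hydrogen and methyl can agree simply because neither reaches that far.

For perylenediimides, allow for up to about a factor of two, with the direction depending on the packing. The evidence is limited and computational, so your dye needs its own test.

1. Display each crystal dimer with complete chains and mark any chain atoms close to the partner's core.
2. Keep each contacting chain through those atoms, and never shorter than ethyl. Retain its crystal orientation, along with the slips and stacking distance. An ethyl group rotated away from the neighbour loses the contact you meant to keep.
3. Calculate the monomer's ground, excited singlet, triplet, cation and anion states. CASSCF(8,8) is a starting point, provided it suits your dye's orbitals.
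4. Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair. Omitting them can cost an order of magnitude. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the resulting initial (i) and final (f) states. Try both exciton combinations, since the dark one may couple far more strongly.
5. For each polymorph with contacts, calculate V with your cap and with full hexyl chains at the same affordable level. Lengthen the cap until they agree. This is the check that justifies your production model.
6. Compare rates through V² exp(−ΔE/2kT). Here ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation, and kT is the thermal energy. Small caps are fine for ΔE.

Only claim that coupling explains your colleagues' observation if the difference between polymorphs clearly exceeds the error left in step 5. A twofold error in V becomes fourfold in the rate.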